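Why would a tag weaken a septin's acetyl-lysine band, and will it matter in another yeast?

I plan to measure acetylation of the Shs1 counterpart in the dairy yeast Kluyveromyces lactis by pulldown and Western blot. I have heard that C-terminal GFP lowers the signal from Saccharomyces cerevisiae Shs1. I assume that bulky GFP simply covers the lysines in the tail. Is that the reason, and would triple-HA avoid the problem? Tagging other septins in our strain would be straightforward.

**What happens.** In S. cerevisiae, both C-terminal GFP and triple-HA leave Shs1 with a much weaker signal than untagged Shs1 recovered through Cdc11. Choosing the smaller tag does not avoid the loss.

**Why it happens.** Covering the tail's lysines cannot be the whole explanation, because replacing those lysines costs less signal than adding triple-HA. More likely, a tag disturbs a tail that is needed for acetylation elsewhere on the protein. In keeping with that, Shs1 without its tail joins the complex normally but gives no signal. The mechanism is not settled, since tags might instead alter what is recovered. GFP-tagged bait could collect free, poorly acetylated Shs1, and the HA version could enter complexes poorly.

**What to do.** The effect has not been established in K. lactis, but you can easily tag a partner, and leaving the target alone helps under either explanation.

1. Put GFP on the Cdc11 counterpart and keep Shs1 untagged, including any copies expressed from plasmids.
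2. Make a matching control strain that lacks Shs1, and grow it alongside your samples.
3. Prepare cold lysates and collect the complexes on anti-GFP beads.
4. Start with the washes used for S. cerevisiae septins, which are three rounds in 1 mL of ice-cold buffer containing 300 mM sodium acetate and 0.5% NP-40.
5. Resolve each eluate on duplicate 7.5% gels. Probe a blot of one for acetyl-lysine, and stain the other with silver.
6. Use the control lane to locate Shs1, because its position may differ between species. If it overlaps another septin, adjust the separation until it forms its own band.
7. Divide the native band's blot signal by its silver-stained amount, and use that ratio as your measure of acetylation on the Shs1 that purifies with Cdc11.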